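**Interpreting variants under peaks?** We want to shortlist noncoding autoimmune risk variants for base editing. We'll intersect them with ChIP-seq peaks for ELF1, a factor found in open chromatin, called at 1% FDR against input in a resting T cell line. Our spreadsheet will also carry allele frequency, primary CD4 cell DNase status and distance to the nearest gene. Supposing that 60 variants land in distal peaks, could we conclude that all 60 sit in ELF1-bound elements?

**Top answer.** You'd be treating each entry on a list as established because the list passed a statistical threshold. But a nominal error rate measures performance against a model of background, and the fraction that fails a separate experiment can be far larger.

In ChIP-seq for this sort of factor, the failures are concentrated in inaccessible DNA, though the reason is unsettled. Such peaks can account for a quarter or more of the total, and most are distal, exactly where you're looking. It wouldn't be surprising if 20 of your 60 were affected, so you could spend months editing sites that ELF1 doesn't occupy.

Turn that DNase column into an entry requirement. Primary CD4 cells are a reasonable stand-in for your line. Take the most enriched 250 bp of each peak, keep it only if it directly overlaps a sensitive region, and then intersect your variants. Hold the remainder in reserve, since the evidence against them is limited and some may be real. Before editing, confirm your favourites by qPCR in two independent ChIPs, requiring an input-normalized signal at least twice the mean of two negative control regions.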